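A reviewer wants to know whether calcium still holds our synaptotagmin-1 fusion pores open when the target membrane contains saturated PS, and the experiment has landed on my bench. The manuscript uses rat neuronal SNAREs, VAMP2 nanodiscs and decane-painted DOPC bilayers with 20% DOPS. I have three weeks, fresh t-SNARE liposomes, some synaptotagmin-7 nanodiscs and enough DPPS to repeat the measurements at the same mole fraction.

Simply swapping DPPS into our painting solution will not do, since it hardly dissolves in decane. Even a good seal might hold too little DPPS to answer the reviewer. Hydrated lipid can form a bilayer with decane's help, so I should start in water.

One milliliter at 30 mM takes 18.9 mg DOPC plus 4.5 mg DPPS. Each cup gets 5 µL of that, premixed with 1 µL of t-SNARE liposomes, spotted on the aperture and dried horizontally under vacuum for an hour. I then mount it, add trans buffer, and press the top until the plug gives way. After filling cis, I brush plain decane across the opening, watch the capacitance rise, and rinse out loose material. Nanodiscs go in once the baseline is quiet. I also need fresh DOPS controls made identically.

At 0.5 mM free calcium, I expect synaptotagmin-1 to stabilize pores in DOPS but not DPPS. Synaptotagmin-7 should still lengthen openings roughly tenfold in DPPS, showing that the preparation works. Our reply must say that composition is inferred from function and that some decane remains.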